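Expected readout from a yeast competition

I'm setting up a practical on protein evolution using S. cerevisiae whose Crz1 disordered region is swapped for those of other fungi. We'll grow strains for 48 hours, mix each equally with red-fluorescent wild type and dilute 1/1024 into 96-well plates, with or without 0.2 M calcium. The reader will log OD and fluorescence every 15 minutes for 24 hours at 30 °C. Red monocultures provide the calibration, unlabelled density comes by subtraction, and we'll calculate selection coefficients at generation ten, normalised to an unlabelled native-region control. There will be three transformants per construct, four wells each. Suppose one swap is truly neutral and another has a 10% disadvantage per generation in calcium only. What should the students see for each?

I'll work out the size of the signal first. Regrowth after a 1/1024 dilution allows about ten doublings. A neutral strain keeps its starting ratio to the red competitor. With relative fitness of 0.9 per generation, that ratio falls to 0.9 to the tenth power, about 0.35, taking the unlabelled share from 50% to roughly 26%.

Could ten generations and an indirect measurement hide that? Subtraction becomes unreliable when the unlabelled population is a tiny remainder, but here it is still a quarter of the culture. Concealing the defect would take an error of about 24 percentage points, whereas I'd roughly expect a few points from a calibrated reader. A disadvantage near 1% could be missed, but 10% should be obvious.

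I also wonder whether calcium or the red marker could distort the comparison by changing growth or fluorescence per unit OD. Red monocultures in the matching medium account for the brightness, and the native-region competition removes the marker's cost and other shared biases. Calcium may delay growth, so I'd locate generation ten from the curves. Even if those wells reached only eight generations by 24 hours, the affected strain would already be down to about 30%.

The students should see the neutral swap track the native-region control in both media, staying near half the culture with a normalised selection coefficient near zero. The other swap should look the same without calcium. In calcium, its wells should become redder per unit OD, ending at roughly one unlabelled cell to three red, even if total OD is similar. Its selection coefficient should be about −0.10 per generation, or −0.105 when calculated from natural-log ratios.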